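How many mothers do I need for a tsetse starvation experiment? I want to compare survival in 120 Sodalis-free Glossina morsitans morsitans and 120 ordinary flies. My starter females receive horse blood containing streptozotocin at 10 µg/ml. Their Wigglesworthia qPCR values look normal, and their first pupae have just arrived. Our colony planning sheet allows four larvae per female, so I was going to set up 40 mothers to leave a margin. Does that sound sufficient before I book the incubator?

At that dose, 40 mothers will give you at most about 40 larvae. Streptozotocin at 2.5–20 µg/ml atrophies the ovaries and ends deposition after the first cycle. Wigglesworthia density stays normal, so neither your qPCR nor those first pupae justify expecting four larvae each.

Restart with newly emerged flies on 0.5 µg/ml in every meal, about every 48 hours. This preserves fecundity and still yields Sodalis-free offspring. Mate females at three to four days, keep dosing, and compare larvae per surviving female with untreated controls through at least two cycles. Save all pupae by cycle, including those you already have. Screen offspring by Sodalis qPCR and microaerophilic culture, with untreated positive controls, and check that Wigglesworthia and Wolbachia remain.

Then intercross cleared offspring without antibiotic, confirm clearance in their progeny, and use that line for the starvation experiment. The number of mothers you need is 120 plus the flies used for screening, divided by the measured yield of usable adults per mother. These doses rest on one colony, so measure your yield before booking.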